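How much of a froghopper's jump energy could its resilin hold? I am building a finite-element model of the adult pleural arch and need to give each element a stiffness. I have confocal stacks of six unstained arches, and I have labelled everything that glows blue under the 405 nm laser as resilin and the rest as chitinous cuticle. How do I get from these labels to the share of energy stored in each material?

Best answer: A model built on those labels would probably make stiff cuticle behave like rubber, distorting both the deformation and the energy shares. Chitinous cuticle also fluoresces blue at 405 nm, so your resilin label includes some of it. The size of that error is unknown, so no correction factor will rescue it.

Rebuild the map first. Stain cleaned arches overnight in 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100. Record stained resilin with 488 nm excitation and 520–580 nm emission, using an unstained arch to set a detector offset that suppresses the cuticle's weaker signal. Record cuticle with 405 nm excitation and 410–465 nm emission. Label resilin from the dye, then label the remaining blue material as cuticle. The dye is not chemically specific, so compare it with wide-field ultraviolet photographs taken before staining.

Now assign stiffnesses, apply the load, and sum the strain energy over each material's elements. Divide the resilin sum by the total, and repeat with other plausible segmentation thresholds.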